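A rice leaf glowing with mNeonGreen can go dim when it is fixed and made transparent, while one containing tdTomato stays bright. The reason is uncertain, but counting cells after clearing underestimates expression of the more vulnerable reporter.

In Toxoplasma cysts, prolonged mild detergent can remove the protein GRA5 from the periphery of older cysts while sparing another, GRA7. In each case, one component's survival says little about whether its neighbours have survived.

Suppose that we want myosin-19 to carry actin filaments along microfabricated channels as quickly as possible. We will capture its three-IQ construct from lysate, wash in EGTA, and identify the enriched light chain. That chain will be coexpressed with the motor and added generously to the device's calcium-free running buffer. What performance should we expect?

This recipe also treats the remnants of a preparation as a full inventory, so easily lost members will be omitted.

| Role | Leaf | Cyst | Motor |
|---|---|---|---|
| Treatment | Fixing and clearing | Detergent | Washing |
| Retained | tdTomato | GRA7 | Regulatory chain |
| Missed | mNeonGreen | GRA5 | Calmodulin, probably washed off |

Expect slow transport and stationary filaments, which could be wrongly blamed on the channels.

The pulldown finds the tightest binder, but calmodulin apparently fills two of the three functional sites, even in EGTA. Look for it with a parallel pulldown in 1 mM calcium. Before loading the device, titrate both chains into ordinary gliding assays, apart and together, including 0–10 µM calmodulin. A generous dose of regulatory chain can reduce speed, so let coexpression supply it, and put saturating calmodulin in the calcium-free running buffer.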